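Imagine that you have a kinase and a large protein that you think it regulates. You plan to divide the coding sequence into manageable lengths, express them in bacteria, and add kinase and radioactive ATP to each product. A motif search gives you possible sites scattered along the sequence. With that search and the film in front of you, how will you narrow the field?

You will want to follow the darkest band and forget the empty lanes. But a dark band doesn't tell you which residues the organism needs, and a fragment can give an empty lane even though part of it, expressed alone, labels well. We know this from Aurora B and a single pair of kinesin fragments. How widely it holds is open, so build the check into your screen.

Take each negative that has predicted sites and make a smaller construct that keeps them. There is no standard length, so follow the sites. Put large and small in the same experiment at matched loading. Include a known substrate, and disregard bands that also appear with dead kinase, tag alone or no substrate.

Do both label? Keep the region and question your first assay. Does neither, though the known substrate works? Give it lower priority, without ruling it out. Does only the small one? You might have exposed something the kinase never normally reaches, so keep the region, find the residue, and call it a candidate until you have evidence from native protein.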